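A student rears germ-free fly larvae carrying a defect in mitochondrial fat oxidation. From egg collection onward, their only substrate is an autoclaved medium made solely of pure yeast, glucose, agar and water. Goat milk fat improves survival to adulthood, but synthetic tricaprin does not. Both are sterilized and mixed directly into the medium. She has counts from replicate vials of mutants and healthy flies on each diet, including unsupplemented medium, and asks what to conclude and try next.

Survival on a supplemented diet reflects the base food, the supplement and any interaction between them. Subtracting a control removes the food's own contribution but leaves the interaction.

To see this, let S be survival on plain medium, B the supplement's net benefit, A the loss caused by an additive, and M the further loss when additive and supplement occur together. With the additive, control survival is S − A and supplemented survival is S − A + B − M. Their difference is B − M. Without the additive, the difference is B.

This matters when animals with damaged mitochondria are reared with nipagin, an antifungal that can itself harm mitochondria. M may then be large enough to hide a synthetic compound's benefit even while the natural source works, although the evidence comes from one mutant. In that setting, one tests mutants and healthy animals with and without nipagin and subtracts the two benefits to find M.

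Here the larvae meet only yeast, glucose, agar, water and the test fat. There is no preservative to remove, so A and M are zero and the ordinary comparison estimates B. She should proceed as usual.

1. Divide the adults emerging from each vial by the larvae placed in it.

2. For each fat, subtract mean unsupplemented survival from mean supplemented survival within the same genotype.

3. Calculate the standard error as √(s₁²/n₁ + s₀²/n₀), where each s is the standard deviation between vials and each n is the number of vials. Use it to form a Welch confidence interval.

4. Inspect the healthy flies for reduced survival on tricaprin, which would suggest that the preparation itself is harmful.

5. If the mutant interval excludes a useful gain, report that this preparation is insufficient at the tested dose. If the interval is too wide to tell, add vials.

She can then go directly to checking purity, varying the dose, measuring uptake and testing combinations of milk lipids.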